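One residue can serve two functions, so a mutation aimed at one may be blamed for the loss of both. In disordered proteins, changing phosphorylation sites to alanine can weaken a partner's grip on a nearby motif, probably because the partner touches those residues too. Phosphorylation then gets credit for what was ordinary binding.

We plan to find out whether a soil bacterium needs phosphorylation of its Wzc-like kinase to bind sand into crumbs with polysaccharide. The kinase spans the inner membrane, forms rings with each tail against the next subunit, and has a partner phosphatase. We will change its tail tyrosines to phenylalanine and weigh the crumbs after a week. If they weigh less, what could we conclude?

These phosphorylation sites also lie at a binding surface, with the neighbouring subunit as the partner. The unmodified tyrosine's hydroxyl probably helps hold that neighbour, and either phosphate or phenylalanine can break the contact. Here the error can exceed exaggeration: the mutant may imitate the phosphorylated kinase, making an inhibitory modification look necessary. Lighter crumbs would show only that the tyrosines matter. To learn the direction, keep the tail intact.

1. Change the catalytic Walker A lysine to alanine, retaining the protein, which export may need.
2. Separately delete the phosphatase, then combine both mutations. The double should match the inactive kinase.
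3. Blot for kinase and phosphotyrosine, and measure polymer alongside crumb weight.
4. Infer inhibition if polymer rises with the inactive kinase and falls without the phosphatase, and stimulation if the reverse holds.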